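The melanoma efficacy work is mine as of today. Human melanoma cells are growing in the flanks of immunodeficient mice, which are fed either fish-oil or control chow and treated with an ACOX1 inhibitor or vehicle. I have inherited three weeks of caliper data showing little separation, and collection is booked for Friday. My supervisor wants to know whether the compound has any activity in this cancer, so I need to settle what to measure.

I cannot call the drug inactive from size. In carcinomas, this combination can deplete cancer cells while fluid, necrosis and perhaps stroma apparently hold the volume steady. The evidence is modest and may not extend to melanoma, so I will compare composition across arms.

Viable burden will be my primary endpoint. Pan-keratin would identify carcinoma cells, but melanoma generally lacks it and shares vimentin with stroma. I need a human-specific marker, such as human mitochondrial antigen.

On Friday I will weigh, halve, consistently drain and reweigh each tumor. After fixation and embedding, I will stain three evenly spaced levels for the marker and nuclei, using neighboring H&E sections to find necrosis.

Whole scans matter most, since healthy-looking fields would hide cell loss. I will score blind with fixed thresholds, keep torn sections and check each arm manually.

For each mouse, I will divide the area of non-necrotic human cells with intact nuclei by total tissue area, omitting only skin and empty spaces, then multiply by drained weight. On log burden, I will test the drug within each diet and the diet-by-drug interaction.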